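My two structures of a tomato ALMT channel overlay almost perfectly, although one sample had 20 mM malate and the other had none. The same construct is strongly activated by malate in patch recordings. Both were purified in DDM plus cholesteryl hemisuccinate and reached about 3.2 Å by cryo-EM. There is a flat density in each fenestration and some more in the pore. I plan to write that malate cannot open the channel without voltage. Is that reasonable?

Your data support only the statement that no malate-dependent change was detected in the presence of cholesteryl hemisuccinate (CHS). Those flat densities could be its sterol rings. See whether they extend to the malate-binding arginines, where the succinate group could take malate's place and keep both samples lipid-plugged. Even 20 mM malate may lose to an additive that collects in the micelle.

The decisive experiment is to solubilize and purify again with no CHS, leaving the rest of the protocol alone, and collect another pair with and without malate. Then release the symmetry, mask the pore and fenestrations, and classify all four particle sets with equal care. Look for classes in which lipid leaves, malate appears and side chains turn. They may be a minority, and a backbone overlay will easily miss them. Comparing radii with and without lipid atoms will show whether the obstruction is lipid or protein.

I cannot promise a difference, as the idea derives from one channel. If you see none, you will have good reason to test voltage and a bilayer.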